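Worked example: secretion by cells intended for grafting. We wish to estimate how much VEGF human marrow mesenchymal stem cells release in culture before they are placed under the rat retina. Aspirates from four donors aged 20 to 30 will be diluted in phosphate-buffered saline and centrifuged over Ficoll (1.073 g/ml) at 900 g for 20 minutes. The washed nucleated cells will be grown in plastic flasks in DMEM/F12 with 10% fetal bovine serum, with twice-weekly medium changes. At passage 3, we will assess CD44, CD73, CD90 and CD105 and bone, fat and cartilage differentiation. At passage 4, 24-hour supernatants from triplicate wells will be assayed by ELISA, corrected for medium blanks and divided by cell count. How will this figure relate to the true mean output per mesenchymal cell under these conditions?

Imagine we are a monocyte landing in the Ficoll interface beside a rare mesenchymal cell. We outnumber it heavily and we also stick to plastic, so we survive the first medium changes that remove most lymphocytes. After that, our prospects are poor. We barely divide in this medium and resist trypsin, so each passage leaves many of us behind while the mesenchymal cells multiply.

Could enough blood-lineage cells remain to matter? If they secreted nothing, they would need to be a fifth of the count to lower our figure by 20%. By passage 4 in human marrow cultures, we would roughly expect a few percent at most, and often less. At 1%, they would need to secrete about twenty times as much per cell to raise it similarly, which is unlikely given that mesenchymal cells are substantial VEGF producers themselves. CD44 would not distinguish them, but uniform CD73, CD90 and CD105 would be reassuring. Adding CD45 and CD14 would document purity cheaply.

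Now let's be the mesenchymal cell during collection. We are attached, fed and in familiar medium, so we remain in the state being asked about. We may divide, and our neighbours may bind or take up some VEGF. With a doubling time of roughly two to four days, an endpoint count would exceed the average over the collection by only about 10 to 20%, and less near confluence. VEGF generally accumulates well over a day, and the blank handles any signal from the medium.

We should therefore expect the figure to be a reasonable estimate of the true mean output per mesenchymal cell, perhaps slightly low, with no material distortion from blood-lineage cells. We can report it for each donor as net soluble VEGF released per cell per 24 hours under these passage 4 culture conditions.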